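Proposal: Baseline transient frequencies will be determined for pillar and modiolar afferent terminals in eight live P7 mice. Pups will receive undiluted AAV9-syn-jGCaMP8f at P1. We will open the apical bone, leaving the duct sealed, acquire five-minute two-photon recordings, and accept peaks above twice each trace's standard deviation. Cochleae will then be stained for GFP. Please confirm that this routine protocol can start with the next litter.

Review: The surgery and recording length are sound. What the protocol takes for granted is that a very small, recently labelled structure will be bright enough for its events to stand out. A threshold tied to each trace's variability looks even-handed, but a photon-starved trace is relatively noisy, so only its largest excursions qualify. Everything else is entered as silence.

Here that would depress both frequencies, and weakly responding terminals on either side could be reported as inactive. Viral jGCaMP8f on this timetable yields an order of magnitude fewer detected transients than transgenic GCaMP6, even at full titre. The likely, though unproven, reason is insufficient expression. Your GFP stain would offer no reassurance, because antibodies can reveal amounts of protein too small for useful live imaging.

Please change the labelling before you start. Baseline frequencies need ample indicator more than they need a recent one, so replace the injected pups with Snap25-GCaMP6s animals or a NeuroD1-Cre cross to Cre-dependent GCaMP6f. In the first recordings, look for about four visible terminals per hair cell in one plane, and an average of one to two pooled transients per minute. If rates fall several times short, plot them against baseline brightness and noise before committing the remaining animals.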